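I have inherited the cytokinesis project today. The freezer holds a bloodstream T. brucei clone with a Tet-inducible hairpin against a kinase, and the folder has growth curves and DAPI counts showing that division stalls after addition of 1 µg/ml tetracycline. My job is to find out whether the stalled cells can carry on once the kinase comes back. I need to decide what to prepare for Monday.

Use doxycycline, titrated around 300 pg/ml to the least that fully stalls this clone. I'll run threefold steps above and below that, keeping the lowest that matches routine induction every time. Copying the folder's dose could leave enough behind after washing to keep the kinase silenced. My instinct says weaker-binding tetracycline should clear better, but it takes about 2 ng/ml and is said to be less consistent, while so little doxycycline still permits recovery. That guidance rests on a single VSG line, with the variability unquantified, so I'll check across separate days.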